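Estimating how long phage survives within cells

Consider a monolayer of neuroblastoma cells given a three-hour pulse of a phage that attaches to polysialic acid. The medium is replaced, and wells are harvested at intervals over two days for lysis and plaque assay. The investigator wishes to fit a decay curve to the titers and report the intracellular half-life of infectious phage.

The curve describes intracellular survival only if external particles are excluded. Otherwise, it also reflects their detachment and continued entry. Low pH is a poor remedy, since it can harm the monolayer without clearing it, and proteolysis leaves some phage infectious.

The surface is better cleared by receptor competition. At the end of the pulse, bathe the cells in three fresh portions of medium containing 1 mg/mL polysialic acid, each for five minutes at 37 °C. The free polymer occupies the phage's binding sites, and five PBS washes carry the particles off. Begin the chase, and repeat the treatment at each harvest. Titer both lysed cells and otherwise identical unlysed cells, then calculate:

N(t) = lysed PFU − unlysed PFU

If ln N falls linearly with time, with slope −k, the half-life is (ln 2)/k. Points with a substantial unlysed share are unreliable and should be repeated with more competition.

Because the procedure has little validation across systems, confirm with labeled phage that it removes surface fluorescence and spares vesicles.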